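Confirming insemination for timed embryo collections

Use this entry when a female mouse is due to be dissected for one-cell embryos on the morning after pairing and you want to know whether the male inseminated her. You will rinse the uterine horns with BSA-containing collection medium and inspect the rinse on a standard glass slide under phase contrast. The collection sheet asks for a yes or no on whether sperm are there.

A sperm stuck to the slide proves delivery just as well as a swimming one.

1. Mount the rinse on uncoated glass. Freshly ejaculated mouse sperm mostly cling by their heads despite BSA, which lowers measured velocity and makes agarose coating worth testing for motility work, but this sheet asks only about presence.
2. Focus on the slide, the fluid and the underside of the coverslip, since cells can be at any of these levels.
3. Look for a hooked head joined to a long tail, to rule out debris.
4. Tick yes if you find sperm, whether attached or free.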